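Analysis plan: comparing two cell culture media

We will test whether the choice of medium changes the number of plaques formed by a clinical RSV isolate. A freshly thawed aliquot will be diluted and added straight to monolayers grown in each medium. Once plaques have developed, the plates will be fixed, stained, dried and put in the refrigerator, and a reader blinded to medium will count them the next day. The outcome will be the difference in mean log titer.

Refrigeration distorts RSV titers when a cold-sensitive clinical isolate waits in suspension before it meets cells. A day at 4 °C then removes essentially all infectivity and over half of the prefusion F signal. In this design, the virus goes directly onto the monolayers, and only fixed, stained plates enter the refrigerator. Infection is over by then, and counting requires neither live virus nor prefusion F. We will therefore refrigerate the plates as scheduled, calculate each titer as plaques divided by the product of dilution and inoculum volume, and compare mean log titers between media.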